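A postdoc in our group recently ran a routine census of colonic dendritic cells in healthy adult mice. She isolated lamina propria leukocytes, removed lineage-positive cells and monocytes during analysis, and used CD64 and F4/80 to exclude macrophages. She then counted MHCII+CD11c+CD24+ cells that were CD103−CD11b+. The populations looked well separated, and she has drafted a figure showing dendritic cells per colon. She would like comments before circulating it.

Split that final gate by CD14 and CD26 together before calling it dendritic cells (DCs). About three in ten of its cells are typically CD14+. Those with CD26 are real DCs, and those without it are macrophages that lack CD64, F4/80, CD88 and CX3CR1. Her exclusions retain these macrophages, and a blanket CD14 exclusion would sacrifice the CD14+ DCs.

This requires additional mice, sampled over the same stretch of colon. Begin with viable, lineage-negative CD45+MHCII+ cells, eliminate Ly6C, CD64 and CD88 expressers, and proceed through CD11c+CD24+ to CD103−CD11b+. Position the CD14/CD26 quadrants with staining controls, checking that CD103+ DCs fall in CD14−CD26+ and conventional macrophages in CD14+CD26−. Add the CD14−CD26+ and CD14+CD26+ fractions, then multiply by that mouse's parent count. No fixed percentage can replace this measurement.

Meanwhile, the figure should read "CD64−CD103−CD11b+ mononuclear phagocytes," with a note that it likely overestimates recovered DCs. The distinction rests on one laboratory's steady-state work, so it is worth verifying that the sorted macrophages eat zymosan readily and the DCs only weakly.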